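An immunologist would naturally assume that macaques will soon reject a partly mouse antibody delivered by gene therapy, since HIV antibodies given that way often vanish within weeks. Yet such a hybrid can work for months. The HIV antibodies may be poor guides because they are exceptionally mutated.

An electrophysiologist might similarly expect slow brain waves to change polarity at the adult depth in a young rat's cortex. The change actually occurs much deeper, because the middle layers' currents are immature. Both workers have mistaken a property of familiar examples for a universal one.

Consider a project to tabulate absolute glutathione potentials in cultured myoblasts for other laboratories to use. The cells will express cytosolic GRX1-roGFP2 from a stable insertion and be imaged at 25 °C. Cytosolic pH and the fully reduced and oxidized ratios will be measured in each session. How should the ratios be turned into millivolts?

Conversion needs a midpoint, and the familiar −280 mV describes a different protein, roGFP2 without its partner. Adopting it would repeat the use of adult landmarks in a pup. Here, though, nothing would look amiss, because the whole table would shift together.

Limited measurements show that N-terminal GRX1, although a catalyst, moves the midpoint to about −290 mV, for reasons still unproven. The familiar value would therefore make the table about 10 mV too oxidizing. Titrate the fusion beside free roGFP2 in degassed DTT redox buffers at pH 7.0, or use −290 mV if that is impossible. Convert ratios to the oxidized fraction, OxD, add 12.85 ln[OxD/(1 − OxD)] to that midpoint, and subtract 59.16 × (pH − 7). State the midpoint and pH with the table.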